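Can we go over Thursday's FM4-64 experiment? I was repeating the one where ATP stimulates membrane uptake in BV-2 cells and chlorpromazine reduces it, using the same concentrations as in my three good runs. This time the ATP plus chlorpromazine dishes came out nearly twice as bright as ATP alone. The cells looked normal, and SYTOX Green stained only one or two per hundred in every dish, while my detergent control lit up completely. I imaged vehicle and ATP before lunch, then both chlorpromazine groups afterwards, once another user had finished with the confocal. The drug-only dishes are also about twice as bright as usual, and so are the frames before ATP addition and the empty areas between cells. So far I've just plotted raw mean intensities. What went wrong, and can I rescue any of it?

Most likely the confocal settings changed over lunch. The empty areas and pre-ATP frames doubled too, which points to laser power, gain or pinhole, and your SYTOX results argue against membrane damage. You may well be able to rescue the comparison.

1. Compare morning and afternoon metadata, including offset, detection window, objective and dwell time. If everything matches, check whether the afternoon dishes got a different dye dilution, and image cell-free FM4-64 with and without chlorpromazine.
2. Check for saturated pixels. Clipped cells can't be recovered, and excluding many would bias the result.
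3. Subtract the cell-free background from each frame, then divide each cell's signal by its own background-subtracted pre-ATP baseline. This F/F0 cancels a simple change in gain or laser power, though not a different pinhole.
4. Compare ATP with vehicle, and ATP plus chlorpromazine with drug alone, then see how those responses compare with your three good runs, analysed identically.

Treat the result as supporting evidence, because treatment is confounded with imaging session and normalising hides any drug effect on baseline. If the pinhole changed or saturation is widespread, repeat it.

Next time, reload the settings from a good image file, interleave the groups, and image a dye-only reference dish after any handover.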